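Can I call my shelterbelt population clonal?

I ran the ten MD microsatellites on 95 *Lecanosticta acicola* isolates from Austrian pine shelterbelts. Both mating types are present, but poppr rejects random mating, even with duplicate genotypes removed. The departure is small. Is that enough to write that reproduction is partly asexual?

**Best answer:** Not yet, because your ten markers cover at most eight independent loci. MD11 is nested in MD1, and MD6 overlaps MD10. Such physical linkage can raise the association index r̄d in a freely mating population, with or without duplicates.

Return to the original table and drop the harder marker to score from each pair. Call genotypes again, clone-correct, and rerun `ia` with `sample = 999`. Then try the dropped partners instead. The overlaps come from a single assembly, and your result may survive. If both reduced sets lose significance, suspect marker redundancy.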